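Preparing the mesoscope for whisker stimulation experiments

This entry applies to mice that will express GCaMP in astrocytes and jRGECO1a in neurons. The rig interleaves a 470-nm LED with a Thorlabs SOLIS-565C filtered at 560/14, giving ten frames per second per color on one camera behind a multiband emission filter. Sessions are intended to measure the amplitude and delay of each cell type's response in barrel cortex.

1. Place a 450-nm longpass in the excitation beam. GCaMP absorbs very little at 565 nm, but that alone does not guarantee clean neuronal frames. The SOLIS also peaks near 425 nm, and this violet output can cross the 560/14. We don't know that it is strong enough to put astrocyte signals into the neuronal trace, but blocking it is cheap.

2. Choose and log both powers and exposures. Calibration applies to those settings, and more blue energy relative to yellow puts more jRGECO1a into the green frames.

3. Record a GCaMP-only mouse and an unlabeled mouse with a matching window under each LED. The unlabeled animal accounts for autofluorescence and stray light.

4. Subtract the unlabeled values, and multiply the control's 565/470 ratio by the green brightness of a double-labeled mouse. This estimates GCaMP's share of the red frames. If it is negligible next to jRGECO1a, leave those frames unmodified and go to step 6.

5. Otherwise, repeat with the longpass removed, then replace it. If the filter cuts the signal by more than its ordinary transmission loss, a violet leak is present. If it doesn't, suspect direct excitation or a poor blank. Resolve any sizable remainder now, because step 7 assumes the red frames are clean.

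6. Image purified mApple and buffer with both LEDs. Divide the buffer-subtracted signal at 470 nm by that at 565 nm to obtain C. Expect several percent, since blue light excites this protein directly even with the longpass fitted.

7. Weigh C × F565 against the astrocyte signal. Skip correction if it is small, because subtraction adds noise. If it is appreciable, replace F470 with F470 − C × F565 ahead of ΔF/F.

8. After any correction, plot the cross-correlation between channels. Recalibrate if it has a negative dip at zero lag, a sign that too much may have been removed. Otherwise, extract the amplitudes and delays.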